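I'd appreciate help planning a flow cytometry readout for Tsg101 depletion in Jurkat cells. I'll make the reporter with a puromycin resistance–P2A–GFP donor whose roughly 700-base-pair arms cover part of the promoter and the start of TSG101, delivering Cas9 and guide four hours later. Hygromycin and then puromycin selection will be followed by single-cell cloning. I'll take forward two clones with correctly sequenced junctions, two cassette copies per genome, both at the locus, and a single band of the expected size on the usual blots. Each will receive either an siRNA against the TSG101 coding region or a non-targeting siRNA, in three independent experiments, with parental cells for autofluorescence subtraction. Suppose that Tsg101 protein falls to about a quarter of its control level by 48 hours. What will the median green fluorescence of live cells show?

The cassette produces one transcript encoding the resistance enzyme and GFP–Tsg101, so the siRNA suppresses both. Puromycin should therefore be absent during knockdown, or it could remove the most depleted cells.

Free GFP would set a floor under the signal. If it supplied a fifth of the fluorescence and ignored the siRNA, the result would be 40% of control instead of 25%. However, both cassette copies are at the locus, excluding expression from stray donors, and a single band, assuming the blots include anti-GFP, argues against appreciable cleavage. GFP matures in tens of minutes, which is negligible against 48 hours, and is degraded along with the fusion.

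Brightness is the other consideration. Roughly tens of thousands to a hundred thousand molecules per cell should give a modest but measurable signal. If that signal were twice the autofluorescence, raw medians would fall from 3 to 1.5 units, while subtracted values would fall from 2 to 0.5.

The background-subtracted median should therefore drop to about a quarter of the non-targeting control in both clones, tracking Tsg101 protein. The raw median will fall less, and the depleted population may overlap the parental peak.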